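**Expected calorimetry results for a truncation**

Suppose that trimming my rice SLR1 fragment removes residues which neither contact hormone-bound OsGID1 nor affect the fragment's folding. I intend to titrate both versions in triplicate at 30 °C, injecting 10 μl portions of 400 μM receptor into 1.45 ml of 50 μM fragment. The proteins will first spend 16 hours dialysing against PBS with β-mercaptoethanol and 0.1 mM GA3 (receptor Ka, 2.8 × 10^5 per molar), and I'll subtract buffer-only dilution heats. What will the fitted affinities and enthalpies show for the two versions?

The calorimeter responds to all heat released or absorbed at each injection. Here that could include receptor binding to SLR1, hormone binding or release, dilution and buffer mismatch. Shared dialysis and the blank subtraction deal with the last two, leaving the question of whether the fairly weak GA3 binding contributes heat or leaves receptor inactive.

A Ka of 2.8 × 10^5 per molar corresponds to a Kd of about 3.6 μM. With 100 μM free GA3, occupancy is 100/103.6, or about 97%. Although the 400 μM receptor exceeds the nominal hormone concentration, dialysis against an ample reservoir supplies bound hormone while holding the free concentration near 100 μM. The cell contains the same free concentration, so injection causes essentially no dissociation. SLR1 binding will draw the remaining 3% or so into the loaded state, adding a small heat common to both fragments. Another gibberellin might give different absolute values, but GA3 should not create a difference between the versions.

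If a fragment did not bind at all, its injections would give small, nearly constant heats resembling the blank, with no saturation transition. Hormone effects therefore could not mimic a binding curve. The cell holds about 73 nmol of fragment and each injection delivers 4 nmol of receptor, so real one-to-one binding should reach equivalence near injection 18 or 19, and about 28 to 30 injections would define the final baseline. A Kd below roughly 50 nM would make the transition too steep for a precise affinity, although the enthalpy would remain well determined.

Since the removed residues contribute neither contacts nor folding, the two versions should give the same fitted affinity and enthalpy within experimental error, with stoichiometries near one. Those values describe binding to GA3-loaded OsGID1 in PBS at 30 °C, and their agreement would support the trimmed region being dispensable for this interaction.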